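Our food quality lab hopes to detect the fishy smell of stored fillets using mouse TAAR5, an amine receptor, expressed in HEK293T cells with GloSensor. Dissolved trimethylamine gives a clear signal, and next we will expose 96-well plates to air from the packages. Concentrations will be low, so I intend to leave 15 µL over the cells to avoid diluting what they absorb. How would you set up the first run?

Begin with 50 µL per well, identical for package air, standards and clean-air blanks. Less liquid ought to concentrate the odorant, but in this type of assay a thin layer can lose most of the response, possibly because the cells or reporter suffer.

That guidance comes from other receptors and another delivery arrangement, so verify it with a fixed trimethylamine vapor dose. Vary the medium in 10 µL increments on both sides of 50 µL, subtract equal-volume blanks, and compare peaks on three separate days. Use the best volume for every fillet thereafter.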